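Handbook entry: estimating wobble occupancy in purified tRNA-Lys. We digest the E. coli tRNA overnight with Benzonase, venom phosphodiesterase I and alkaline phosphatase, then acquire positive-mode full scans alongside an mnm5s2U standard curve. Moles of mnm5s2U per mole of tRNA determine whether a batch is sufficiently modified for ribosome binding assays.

1. Extract m/z 304.096, 610.121 and 458.1 (±0.2) across the run. Besides nucleoside and dinucleotide, extensive digestion can yield an unidentified product 154 Da heavier than mnm5s2U. Omitting it understates occupancy, even with little dinucleotide and good spike recovery.
2. Check isotopes, base fragments and an enzyme-only blank, because evidence for this product comes from one laboratory.
3. Sum each form's area divided by its own response factor, since responses may differ.
4. If substantial forms remain uncalibrated, report free-nucleoside occupancy as a lower bound, which cannot justify rejecting a batch.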